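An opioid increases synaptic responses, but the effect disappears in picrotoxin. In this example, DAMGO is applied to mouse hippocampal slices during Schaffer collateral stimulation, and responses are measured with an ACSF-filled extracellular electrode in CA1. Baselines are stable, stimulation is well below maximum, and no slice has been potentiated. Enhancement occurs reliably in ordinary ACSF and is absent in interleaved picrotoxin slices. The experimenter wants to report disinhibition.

Disinhibition is the appropriate reading. A negative result under GABA-A blockade can mislead in whole-cell work, where the pipette washes out polyamines. AMPA currents may then rise on their own and leave no room for a drug that relieves polyamine block. Such recordings call for 100 µM internal spermine.

Here the electrode is extracellular. The neurons retain their own polyamines, so washout cannot account for the missing effect, and no spermine needs adding.

Proceed with the normal analysis. Express each slice's response after 10–20 minutes of DAMGO relative to its baseline, and compare those changes directly between the picrotoxin and control groups. Confirm receptor involvement with a µ antagonist. Report that the enhancement requires GABA-A transmission under these conditions, consistent with reduced inhibition.

Keep the claim to this agonist and preparation. Reports of direct µ enhancement conflict between labs for unknown reasons, while δ agonists and tianeptine can act with inhibition blocked. Check each new drug with the same two groups.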